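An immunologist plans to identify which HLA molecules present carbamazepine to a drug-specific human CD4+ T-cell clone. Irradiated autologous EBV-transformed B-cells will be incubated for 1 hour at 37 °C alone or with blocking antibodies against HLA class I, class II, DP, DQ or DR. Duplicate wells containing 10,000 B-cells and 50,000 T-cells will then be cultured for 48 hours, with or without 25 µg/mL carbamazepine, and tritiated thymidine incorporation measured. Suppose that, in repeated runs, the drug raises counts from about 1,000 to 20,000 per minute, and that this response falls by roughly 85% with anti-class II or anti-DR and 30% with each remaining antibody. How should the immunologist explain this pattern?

A CD4+ clone proliferates when its receptor recognises the drug together with a particular HLA molecule on the presenting cell. Because the B-cells are irradiated, thymidine incorporation mainly reports T-cell division. An antibody covering the presenting molecule should remove most of the response, while antibodies against other HLA molecules should largely spare it.

Could adding antibody suppress proliferation regardless of its target? To explain this result, such an effect would have to approach 85%. The class I, DP and DQ antibodies provide a built-in comparison, since they bind the same cells under the same conditions, and each reduces the response by only 30%. That leaves roughly 14,000 counts per minute, against roughly 4,000 with anti-DR. A separate antibody against all class II molecules, which include DR, gives the same deep block, and the pattern repeats across runs.

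The clone therefore recognises carbamazepine in an HLA-DR-restricted manner. The uniform 30% reduction is best explained as modest nonspecific inhibition, and does not indicate presentation by class I, DP or DQ.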